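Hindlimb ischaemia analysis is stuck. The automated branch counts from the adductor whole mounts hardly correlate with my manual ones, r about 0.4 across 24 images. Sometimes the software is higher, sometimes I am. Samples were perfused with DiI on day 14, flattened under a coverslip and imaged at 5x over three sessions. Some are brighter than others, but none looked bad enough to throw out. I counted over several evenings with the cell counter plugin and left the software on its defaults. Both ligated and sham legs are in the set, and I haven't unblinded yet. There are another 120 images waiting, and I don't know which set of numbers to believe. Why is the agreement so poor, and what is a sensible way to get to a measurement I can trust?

My best bet is that default thresholding is responding to brightness, losing dim vessels in some images and turning haze into branches in others. That would explain disagreement in both directions. Your own criteria may also have drifted between evenings, and flattening creates crossings that software counts as junctions. Trust neither set yet, and stay blinded.

1. Inspect the skeleton overlays for the six worst disagreements. Gaps suggest thresholding, whiskers suggest noise, and false junctions between overlapping vessels suggest crossings. Plot software minus manual counts against brightness, imaging session and counting evening.

2. Write down what counts as a branch, including the smallest vessel and how to treat crossings. At 5x, capillaries are unreliable, so stick to clearly resolved vessels in a fixed anatomical region.

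3. Recount ten renamed, shuffled images, and have a colleague do the same. If you differ from yourself by more than roughly 10 to 15%, tighten the rules first. If all the images have similar counts, even modest errors will give a low r.

4. Tune on about twelve images spanning the sessions. Check the pixel calibration, subtract background with a radius larger than the widest vessel, and try a vesselness filter or local threshold. Prune spurs shorter than about one vessel diameter and merge adjacent junction pixels. If thresholding still fails, train a classifier in ilastik.

5. Freeze the settings and test on 15 to 20 fresh images counted under your new rules. Use a Bland-Altman plot and aim for errors well below the effect you care about. A steady offset is tolerable, but one that changes with brightness or vessel density could bias your comparison.

6. Run the rest, check every overlay and decide on exclusions before unblinding. Summarise per leg and pair the legs within each mouse.

If agreement stays poor, count manually in systematically sampled boxes, or use length density, which crossings affect less. If your real question is arteriogenesis, collateral diameter is the better adductor readout anyway.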